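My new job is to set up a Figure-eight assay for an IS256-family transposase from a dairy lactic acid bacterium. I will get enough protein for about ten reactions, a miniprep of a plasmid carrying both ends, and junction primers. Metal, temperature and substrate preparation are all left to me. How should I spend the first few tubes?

If I simply pipette from the miniprep, I will have chosen a DNA topology without noticing. An enzyme can favour one topology for one step and the opposite for another, and a bad choice can mask activity across an entire screen. With supercoiled donor in every tube, I might exhaust the protein on metals and temperatures and call it inactive.

ISCth4, in the same family, likes supercoiled integration targets but joins ends detectably only on linearized donor. The cause is uncertain and mine may differ, so I will test topology first. I will cut the backbone once, away from the ends and flanks, before adding submicromolar protein. That is my main tube. Equal supercoiled donor goes beside it, to be cut after stopping, along with linear single-end and no-protein controls. Whichever form gives verified junctions gets the remaining protein.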